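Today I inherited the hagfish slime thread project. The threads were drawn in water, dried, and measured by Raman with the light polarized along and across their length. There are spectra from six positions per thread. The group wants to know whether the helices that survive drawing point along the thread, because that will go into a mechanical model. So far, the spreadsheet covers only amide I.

What would equal heights at 1658 cm⁻¹ tell me? The helices might be disordered. They might also be aligned α- and 3₁-helices, whose opposite polarization preferences erase each other. That explanation comes from a single silk, and I don't know whether these threads contain both types, so I need to check.

Amide III balances at a different mixture, which makes extending the range my priority. I'll fit both polarizations together from 1150 to 1750 cm⁻¹, with common positions, widths and shapes and no separate rescaling. Then I'll turn the heights at 1658, 1266, 1241 and 1416 cm⁻¹ into P = (I∥ − I⊥)/(I∥ + I⊥). Replicates and about 15 perturbed refits will supply error bars.

A flat amide I alongside polarized 1266 and 1416 cm⁻¹ bands would indicate alignment, probably of both types. I must see whether 1266 holds up when I vary its neighbors' widths, and remember that sheets also feed 1241. The model gets randomly oriented helices only if all four values sit near zero with small errors.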